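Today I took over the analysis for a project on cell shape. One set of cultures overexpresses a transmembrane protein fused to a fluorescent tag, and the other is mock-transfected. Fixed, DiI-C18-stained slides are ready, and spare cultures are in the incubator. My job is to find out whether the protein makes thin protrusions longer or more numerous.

Ordinarily I would trace DiI everywhere, but it can leave induced tubules unfilled, erasing part of the very difference I want. That evidence rests on one protein, so I will check DiI against our tag. For the real measurement I will follow the tag, which means making an identically tagged, non-tubulating surface membrane control. Red fusions with NBD-C6-sphingomyelin are my fallback, since that dye gets closer to the tips. Fixative could cost me protrusions too. I will compare tagged counts and lengths in both groups, live versus fixed, and switch to live imaging if either decreases.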